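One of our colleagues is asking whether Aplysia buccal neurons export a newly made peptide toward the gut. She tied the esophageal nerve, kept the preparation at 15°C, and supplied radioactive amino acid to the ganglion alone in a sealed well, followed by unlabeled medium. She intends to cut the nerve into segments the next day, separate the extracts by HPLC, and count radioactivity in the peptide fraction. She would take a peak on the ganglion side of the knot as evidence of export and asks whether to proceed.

She should harvest the next day and read accumulation at the knot just as she proposes. A longer wait becomes necessary when the origin of axons is judged by immunostaining a nerve tied in a living animal. An antibody sees the peptide already stored on both sides, and new arrivals may make no visible difference. In that case, one allows about three days for the disconnected side to fade.

Here the measurement is radioactivity, and only the ganglion received the precursor. The nerve began with no labeled peptide, so its old stores contribute no counts. Her signal depends on synthesis and fast transport, and no axons need to degenerate for it to appear.

She can cut equal lengths, extract them alike, and count the fraction that elutes with the peptide standard. The segment beyond the knot provides a background comparison, and a sample of the outer bath checks the seal. Labeled peptide concentrated on the ganglion side supports export from the ganglion, although it does not exclude additional axons arising in the gut.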